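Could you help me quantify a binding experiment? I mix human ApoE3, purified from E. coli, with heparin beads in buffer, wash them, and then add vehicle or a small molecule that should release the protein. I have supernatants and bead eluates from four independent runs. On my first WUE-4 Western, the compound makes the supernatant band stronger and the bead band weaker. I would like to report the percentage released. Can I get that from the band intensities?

Yes, ordinary densitometry will work. Comparisons with WUE-4 become misleading when samples differ in ApoE sialylation, as medium and lysate from mammalian cells can, because the antibody under-detects the sialylated forms. Those samples need paired neuraminidase and mock digests. Your protein was made in E. coli, so it is not sialylated, and nothing in your binding reaction can add sialic acid. A digest would have nothing to remove.

1. Record the total volume of each supernatant and eluate. Include a portion of loaded, washed beads as the starting reference, and elute it in the same way.

2. Bring all samples into the same reducing SDS sample buffer, keeping salt concentrations similar, and heat them identically.

3. Run a twofold dilution series of your ApoE stock to find the linear range. Adjust sample loading so that both weak and strong bands fall within it.

4. Put the vehicle and compound fractions from each run on one gel, with standards and an eluate from beads that never received ApoE. Check for even transfer, probe, and image without saturation.

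5. Subtract local background and convert each band to an amount using the standards on that membrane. Multiply by the total fraction volume divided by the volume loaded, allowing for any dilution.

6. Calculate the percentage released as 100 × S/(S + B), where S and B are the total amounts in the supernatant and bead eluate.

7. Compare S + B with the starting reference. If much is missing, look for incomplete elution or protein sticking to the tubes before interpreting the percentage.

8. Subtract the vehicle percentage from the compound percentage within each run. Report the four differences with their mean and confidence interval.

If recovery is good, you can read the stronger supernatant band as more ApoE released from the beads.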